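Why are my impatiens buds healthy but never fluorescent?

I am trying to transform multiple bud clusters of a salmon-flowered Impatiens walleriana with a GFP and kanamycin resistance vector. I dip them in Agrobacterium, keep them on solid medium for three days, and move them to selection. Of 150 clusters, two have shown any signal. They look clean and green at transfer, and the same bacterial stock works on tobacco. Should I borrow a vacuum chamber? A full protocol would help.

Double your co-culture before you borrow anything. Three days suits tobacco, but leaves this tissue with hardly any expression. With six or seven, you can expect something approaching a third of the clusters to fluoresce. The reason for the slow response is unknown.

People normally stop early because Agrobacterium smothers the explants. You can hold it back for as long as ten days by replacing the agar with barely damp filter paper. Make both changes together, since the paper is what lets you wait.

1. Cut clusters about 5 mm wide from cultures that are two to seven months old and have been transferred monthly.
2. Resuspend the bacteria to OD600 0.5 in half-strength MS containing 30 g/L sucrose and 200 µM acetosyringone, at pH 5.4.
3. Soak the clusters for 30 minutes at room temperature, then remove the suspension by pipette.
4. Line an empty 100 mm dish with filter paper, add only about 40 µL of inoculation medium, and set ten clusters on it. That volume really is in microlitres.
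5. **Leave them for six days**, in the dark at 24°C. Look regularly for shrivelling or bacterial slime.
6. Move them straight to bud multiplication medium with 50 mg/L kanamycin and 250 mg/L carbenicillin. Shoots should appear in five to eight weeks.
7. Elongate the shoots under the same selection, then root them with kanamycin reduced to 35 mg/L.
8. Check that rooted plants fluoresce evenly and confirm integration molecularly. Count no more than one independent event per original cluster.

The timing comes from a single laboratory, and the other settings are simply workable values. To check your cultivar, run three, five, six, seven and nine days with four plates of ten each, then repeat. Record GFP, browning and overgrowth at one fixed time after inoculation, and keep the shortest period that gives close to the best expression with healthy regeneration.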